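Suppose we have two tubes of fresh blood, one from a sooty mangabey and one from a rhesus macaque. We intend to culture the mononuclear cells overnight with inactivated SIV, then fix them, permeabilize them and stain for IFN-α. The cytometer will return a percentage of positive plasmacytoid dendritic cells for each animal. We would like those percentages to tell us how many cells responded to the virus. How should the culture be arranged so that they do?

Begin with one cell making IFN-α at rate p(t). Ordinarily it exports the protein and retains little. Brefeldin A, added at time b, stops export. At harvest time H, ignoring degradation, the stainable amount is approximately

R = ∫ p(t) dt, taken from b to H.

The cell scores positive only if R exceeds the detection threshold. Production before b contributes almost nothing, so a cell that has finished by then scores negative, however vigorously it responded. Extending H cannot recover the loss.

Now add the biology. Both species induce IFN-α mRNA several hundredfold within two hours. Mangabey expression then declines, whereas macaque expression peaks around four hours and stays elevated. Setting b at eight hours therefore discards a larger share of the mangabey response, turning a difference in duration into an apparent difference in responder numbers.

It follows that b should fall after induction is established but before the shorter response fades, which here means about two hours. Earlier addition is unvalidated. The procedure is therefore as follows.

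1. Isolate and culture both samples immediately, with matched handling. A few hours' delay may sharply lower mangabey responsiveness, which no choice of b repairs.
2. Incubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated virus at 3 µg/mL, alongside unstimulated, microvesicle and 10 µM CL097 controls.
4. Two hours later, add 10 µg/mL brefeldin A to both species' cultures.
5. At 18 hours, determine the IFN-α-positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

Finally, test the premises, since the kinetics rest on limited bulk-cell data and the effects of block timing and delay are thinly documented. Compare b = 2, 4 and 8 hours, and prompt against held blood, within one draw. Measure mRNA without brefeldin A at 2, 4, 8 and 18 hours, calculating

fold induction = (IFN-α/reference, stimulated) ÷ (IFN-α/reference, unstimulated).

Because R combines rate and time, use this curve to report size and duration separately.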